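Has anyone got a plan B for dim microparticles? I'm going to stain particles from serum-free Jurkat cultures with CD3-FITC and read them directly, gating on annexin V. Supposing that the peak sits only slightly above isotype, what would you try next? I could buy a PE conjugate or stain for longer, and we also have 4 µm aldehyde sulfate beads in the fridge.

Accepted answer: You would be tuning an assay to widen the gap between two different reagents. That rewards anything that makes one of them stick more, whether or not it is sticking to its target. Optimise on that score, and you may select the conditions with the worst artefact.

CD3 antibodies can give an apparent signal on particles from cells that don't express CD3. A brighter dye or longer incubation might enlarge that signal, and beads give the antibody another surface to settle on. You could end up with a handsome histogram and no evidence of CD3.

What I'd try next is a different reference. Take B cells and monocytes, check that they are CD3-negative, and make a few batches of particles by your exact Jurkat procedure. Stain equal amounts with the same filtered, titrated anti-CD3. Judge every change, including PE, by Jurkat fluorescence minus theirs, applying the change to both sides.

If you move to beads, first stain some that are blocked but carry no particles, as people disagree about how well blocking works. If you can't get those clean, try staining the particles for 15 minutes and washing at 20,000 × g for an hour before coupling. Run the CD3-negative particles whichever way round you work, and believe only a difference that keeps exceeding their batch-to-batch variation.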